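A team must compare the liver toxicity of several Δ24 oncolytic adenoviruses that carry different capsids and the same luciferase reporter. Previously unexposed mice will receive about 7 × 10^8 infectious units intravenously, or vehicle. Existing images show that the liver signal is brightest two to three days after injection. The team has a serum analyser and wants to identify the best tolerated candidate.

Question 1. The usual approach is one bleed at peak expression, but this can make a toxic vector look harmless. Why?

Answer. Enzymes can rise in two separate periods. Incoming capsids can kill Kupffer cells, the liver's macrophages, within an hour, which probably explains a rise seen at 12 hours that may vanish by day 2 or 3. Later injury is linked to viral gene expression in the liver and can be severe enough to require euthanasia. Simply moving the bleed earlier would miss that.

Question 2. What should the team do?

Answer. Above all, it should bleed every group, vehicle included, at both 12 hours and 48–72 hours, and image the reporter separately. It should record physical particles as well as infectious units, since matched infectious doses can contain unequal amounts of capsid.

With humane endpoints agreed beforehand, someone should watch for transient lethargy, prostration and bluish extremities 10–30 minutes after dosing, then continue monitoring through 72 hours.

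Each sample needs ALT and AST for hepatocyte injury, plus LDH as a nonspecific sign of Kupffer cell death. ALT alone may not distinguish capsids early. Each time point is analysed by one-way ANOVA, followed by Dunnett's test against vehicle or Tukey's test between vectors. The findings are then checked against signs, weight and, ideally, Kupffer cell counts by flow cytometry at 12 hours.

Question 3. If enzymes rise only early, how far can that finding be extended?

Answer. It applies only to the vector, dose and strain tested. Evidence for this pattern is thin and comes from female BALB/c mice, and labs report mixed late outcomes. Twelve hours is also not a proven peak, so the team should pilot 6, 12, 24, 48 and 72 hours against vehicle. Higher doses, toxic transgenes and repeat injections can behave differently. Because human adenoviruses replicate poorly in mice, the finding does not establish safety in patients.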